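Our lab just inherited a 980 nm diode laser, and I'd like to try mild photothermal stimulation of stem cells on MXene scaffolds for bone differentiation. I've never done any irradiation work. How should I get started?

Start with cell-free temperature measurements, aiming for about 40 to 42 °C at the scaffold. Water absorbs appreciably at 980 nm, so you first need to establish how much heating comes from the MXene and how much from the medium.

1. Get your laser safety officer to approve the setup and train you. The beam is invisible and the laser is probably Class 4, so you need an enclosure, a beam stop and goggles rated for its wavelength and power.
2. Clamp and collimate the output so it covers the scaffold evenly. Locate the spot with an IR card, measure the power at the sample and divide by the spot area.
3. Compare MXene scaffolds, plain scaffolds and medium alone, all starting at 37 °C on a heated stage. Try roughly 0.2 to 1 W/cm², working upwards, with a shallow, fixed depth of medium. Log temperature with a fine thermocouple at the scaffold, shielded from direct light.
4. Choose a setting that holds the target for about five minutes while the plain scaffold stays clearly cooler. Seed cells, allow a day or two for attachment, and check live/dead staining 24 hours after exposure.
5. Pilot five to ten minutes every two or three days in osteogenic medium. Use both scaffold types with and without light, handled identically. A group warmed to the same temperature without light tests whether heat alone explains any benefit.
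6. Measure alkaline phosphatase and RUNX2 around days 7 and 14, then mineral at day 21. Include cell-free scaffolds as blanks, since they can bind dyes and distort optical readings.

MXene oxidises in warm medium, so keep spare scaffolds in the incubator and recheck their heating weekly.

If plain scaffolds heat almost as much as the MXene ones, reduce the medium depth during exposure or increase the MXene loading. Failing that, borrow an 808 nm laser, which heats water far less and suits the common titanium carbide MXenes well.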